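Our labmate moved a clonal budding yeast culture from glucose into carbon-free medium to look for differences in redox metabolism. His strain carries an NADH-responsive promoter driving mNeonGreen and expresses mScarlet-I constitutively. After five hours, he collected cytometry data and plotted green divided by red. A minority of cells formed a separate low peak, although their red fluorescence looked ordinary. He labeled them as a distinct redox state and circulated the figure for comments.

Most people would first normalize these ratios to a control's median, but that moves both peaks together and settles nothing. Losing green while keeping red after glucose removal points first to acidification. It strikes only some cells, and mNeonGreen is far more vulnerable than mScarlet-I in yeast, however similar their listed pKa values look. Equal promoter activity could produce his figure.

He should rebuild the sensor with mScarlet-I as its output and verify it with a known redox stimulus. After removing doublets and budding cells, he should divide red height by forward-scatter height, an approximate size correction. Using green as the reference would simply invert the artifact.

Starved constitutive controls should establish whether green splits unaided, and whether red tracks scatter and remains unimodal once normalized. He should also coexpress pHluorin2, without mNeonGreen, and fit two Gaussians to its violet-excited/blue-excited signal at roughly four and eight hours. The lower group is acidic. A redox interpretation deserves consideration only if red/scatter differs between the groups, and he must still allow for their different growth.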